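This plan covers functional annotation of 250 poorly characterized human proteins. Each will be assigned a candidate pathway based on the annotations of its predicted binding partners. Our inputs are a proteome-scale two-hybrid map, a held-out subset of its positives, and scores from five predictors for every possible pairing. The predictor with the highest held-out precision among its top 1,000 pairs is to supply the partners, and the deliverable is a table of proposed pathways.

A protein predicted to bind itself gains no pathway information. Yet self-interactions are so much denser than other interactions that a predictor favoring them could win on precision, even on retesting, and leave our table nearly empty. We will therefore count self-pairs in each top 1,000 first. We will then exclude self-pairs from candidates and held-out positives, remove training pairs, and select the predictor by precision in a new top 1,000. During annotation, each protein will be excluded from its own row. Homodimer performance will be compared separately and will not affect selection.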